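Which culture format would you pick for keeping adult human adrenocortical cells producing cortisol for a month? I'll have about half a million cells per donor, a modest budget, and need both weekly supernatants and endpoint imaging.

I'd make unpassaged spheroids in ultra-low-attachment, round-bottom 96-well plates. They use few cells, need no gel, give you a separate supernatant from each well and tend to preserve steroidogenic character better than cells spread on plastic.

- Seed about 10,000 viable cells per well in 150 µL, which gives you roughly 40 wells plus a day zero sample. Spin at 200 g for three minutes and leave them for three to four days. Fill the outer wells with PBS to limit evaporation.
- Use DMEM/F12 with ITS, antibiotics and 5% serum from a single lot. Skip Wnt and growth factor cocktails, since your aim is function rather than expansion.
- Change half the medium every two to three days. Cortisol output usually fades without trophic support, so include about 0.1 nM ACTH(1-24), leaving a few wells without it for comparison.
- Once a week, rinse gently, add fresh medium and collect after exactly 24 hours. Freeze at -80°C and assay each donor's samples together, with a medium blank and a dilution test first. Challenge a separate set of wells with 10 nM ACTH to track responsiveness.
- At the endpoint, fix in 4% paraformaldehyde for about an hour and stain for SF-1, CYP17A1 and CYP11B1. Cryosections are the easiest way to see the core, and they retain the lipid that paraffin processing removes.

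The easiest way to lose the experiment is to aspirate the spheroids, so pipette by hand from the wall. Pooling replicates in a small agarose block also makes them much easier to section.

For the first donor or two, put some cells on collagen-coated imaging plates as insurance. Dense monolayers are better if aggregation is poor or you need subcellular detail, although fibroblasts may take over by week four. If spheroids stay loose, try 2% Matrigel in the medium of a few spare wells. Avoid embedding the cells in domes, where they tend to spread instead of aggregating. If spheroid centres die, halve the cell number.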